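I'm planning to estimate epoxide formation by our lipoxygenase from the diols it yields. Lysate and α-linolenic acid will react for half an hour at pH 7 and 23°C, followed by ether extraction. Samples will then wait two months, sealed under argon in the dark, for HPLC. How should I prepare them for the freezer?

Most people would worry about oxidation, but argon and darkness largely cover that. I'd ask instead whether the chemistry has really finished when you cap the vial, because leftover reactants can keep combining after a nominal stop. The protein partners SpyCatcher and SpyTag apparently continue bonding in storage even after boiling in detergent, inflating their measured coupling.

Your leftover is the epoxide itself. Leukotriene A4 lasts seconds in buffer, but some 15,16-epoxytriene apparently comes through a procedure like yours. In the customary methanol, it slowly becomes two 9-methoxy-16-hydroxy diastereomers in equal amounts, and counting diols would underestimate its formation.

Extract with minimal acid, remove water and evaporate unheated. Store at −80°C in about 1 mL of dry acetonitrile, checking this unproven precaution against a fresh aliquot. Keep a methanol portion too. If the pair grows only there, epoxide survived, so add that portion's adducts to its hydrolysis diols for your estimate.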